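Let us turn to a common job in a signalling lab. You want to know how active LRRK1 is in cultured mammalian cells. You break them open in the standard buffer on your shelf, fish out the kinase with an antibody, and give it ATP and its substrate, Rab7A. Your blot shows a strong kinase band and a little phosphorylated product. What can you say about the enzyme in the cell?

A detergent can deliver all the LRRK1 you expect while losing much of its activity. If your shelf buffer contains 1% Triton X-100, you cannot yet say that the kinase was quiet in the cell. That strong band tells you only that the protein is there.

So lyse in 0.3% CHAPS, and leave Triton out of your washes. You will collect a similar amount of enzyme, and it will behave more like recombinant LRRK1. You could use 1% digitonin too, but you would pay more. Perhaps Triton breaks up an active multimer, although that idea is untested.

Even the effect itself rests on little data, so check it. Lyse matched dishes each way, and run recombinant enzyme beside the pull-downs. Take phosphorylated Rab7A over total Rab7A, divide by the LRRK1 signal, and compare.

Should you throw away your Triton? No, keep it for blotting the phospho-Rab7A already in cells, because the milder detergents bring out only around half as much. Decide what you are measuring, and then pick the detergent.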